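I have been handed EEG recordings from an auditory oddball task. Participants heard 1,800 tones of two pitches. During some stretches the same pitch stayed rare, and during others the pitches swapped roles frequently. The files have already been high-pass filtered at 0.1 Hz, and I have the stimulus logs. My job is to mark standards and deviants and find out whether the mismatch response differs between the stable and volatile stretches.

My first instinct is to demand five identical tones before each trial, to ensure a strong expectation. That would leave 50–60 trials per tone type and phase before artefact rejection. It sounds comfortable, and for the overall mismatch it is. However, I am testing a smaller effect with roughly double the error, in data that still contain drift. I could obtain a beautiful mismatch wave and miss a real phase difference.

I will therefore ask for just two identical predecessors throughout. Pitch changes meeting that minimum are my deviants, and the third tone of every run is my standard. With an 85:15 split, I expect nearly twice the trials, which I will confirm from the logs. Stronger filtering might also help, but it can distort the components.

I will fix this as my primary analysis now, covering central channels near 200 ms. Two is not a proven optimum, so I will also run five and compare confidence intervals. A similar estimate with a wider interval would suggest low power. Finally, I will match preceding run lengths across phases to see whether simple repetition explains any difference.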